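I could easily read a small, reproducible PCR peak as proof that the plant messenger bZIP60 is spliced. Yet wholly unspliced template gives that peak too, probably because a double hairpin disrupts copying.

Radiochemistry has a related trap. Heating protected amino acid esters with fluorine-18 can scramble their handedness, even with a neutral eluting salt, which probably carries base off the cartridge. Both procedures manufacture forms that the starting material lacked.

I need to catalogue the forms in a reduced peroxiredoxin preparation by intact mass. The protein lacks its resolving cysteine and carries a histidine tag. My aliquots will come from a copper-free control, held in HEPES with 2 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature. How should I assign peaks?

I would be describing a sensitive molecule after treatment, and treatment can add diversity of its own. The catalytic thiol is my weak spot, like the hairpin or stereocentre, and the azide supplies the conditions. I could mistake its products for original variants. The chemistry differs, and I have no fixed background to subtract.

At millimolar levels, this azide can modify a reactive thiol within the hour, with neither copper nor alkyne. I will list the parent, a sulfenamide at +230.27 Da (azide minus N₂), and sulfur loss at −32.06 Da. Both extra peaks should vanish in thiol-blocked protein, and I will take my catalogue from a vehicle-only aliquot.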